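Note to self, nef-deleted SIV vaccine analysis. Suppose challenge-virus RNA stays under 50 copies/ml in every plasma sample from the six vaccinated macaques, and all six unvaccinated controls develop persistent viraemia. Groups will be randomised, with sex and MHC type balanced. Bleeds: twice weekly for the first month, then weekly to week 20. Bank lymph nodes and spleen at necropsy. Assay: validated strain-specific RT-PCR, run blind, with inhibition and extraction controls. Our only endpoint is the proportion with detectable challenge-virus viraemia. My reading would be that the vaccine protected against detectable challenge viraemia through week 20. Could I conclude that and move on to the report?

Challenge virus entering a vaccinated macaque may be stopped at entry, replicate briefly in local tissue, or settle in lymphoid organs while releasing very little into blood. All three histories could give plasma values below 50 copies/ml. That ambiguity would undermine a claim of sterilising immunity, but the proposed claim concerns only detectable viraemia and holds under each of them.

Virus that does reach the blood must be there when a sample is drawn. Acute SIV viraemia ordinarily lasts well beyond the three or four days between early bleeds, and weekly sampling thereafter would catch a sustained breakthrough. A brief blip could pass unseen, and escape could occur after week 20, but neither contradicts a statement about what was detectable on this schedule.

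Once in the tube, challenge RNA may sit alongside RNA from the replicating vaccine strain. The validated strain-specific assay addresses confusion between them. The RNA could then be lost during purification or fail to amplify, which the extraction and inhibition controls would reveal. General degradation during storage is an implausible explanation when control plasma remains persistently positive, and blinding guards against borderline signals being read differently between groups.

The remaining possibility is that these animals would never have become viraemic anyway. Infection of all six controls shows that the inoculum and route worked, while randomisation with balanced sex and MHC type addresses the obvious sources of unequal natural resistance. The groups are small, but zero of six against six of six gives a two-sided Fisher exact probability of 2/924, or about 0.002. Chance is therefore a poor explanation, although six animals cannot establish that protection would be universal.

The banked lymph nodes and spleen could show whether challenge virus persisted in tissue. Either result would leave the plasma endpoint unchanged, so the report need not wait for them.

If the results come out as supposed, the conclusion that the vaccine protected against detectable challenge viraemia through week 20 is justified, and the report can go ahead.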